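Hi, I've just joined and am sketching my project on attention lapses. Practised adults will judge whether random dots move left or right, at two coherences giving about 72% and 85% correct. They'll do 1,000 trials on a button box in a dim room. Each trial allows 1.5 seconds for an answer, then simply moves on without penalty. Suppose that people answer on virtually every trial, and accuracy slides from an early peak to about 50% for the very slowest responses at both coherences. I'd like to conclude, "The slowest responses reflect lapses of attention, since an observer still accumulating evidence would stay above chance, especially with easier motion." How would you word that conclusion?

The argument depends on the claim that an attentive observer must stay above chance however late the response. That holds for a simple accumulator with constant evidence quality and fixed decision bounds. Even if interrupted at the deadline, such an observer could report which way the evidence leaned and do somewhat better than guessing, especially with easier motion.

But consider what practised people do with a 1.5 second limit. Missing it carries no penalty, so one might assume they feel no urgency. Yet they answer on virtually every trial of a difficult task. Unless their decisions naturally finish well before the limit, that suggests they lower their evidence requirement as time runs out, though labs report mixed results on whether unpenalized deadlines have this effect. The trials still undecided late are precisely those whose accumulated evidence has stayed near zero. As the bound shrinks towards zero, accuracy approaches 50% at both coherences. Easier motion sends fewer trials into that tail, but need not rescue those that arrive. A fully attentive observer can therefore produce your whole pattern.

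Variation in evidence quality between trials adds to the difficulty, since slow responses preferentially sample weak or misleading evidence. Lapses remain credible over 1,000 trials in a dim room, but chance performance cannot identify them.

Other objections matter less. Button timing errors are tiny on this scale, and occasional wrong presses would not erase accuracy selectively in the tail. The slowest 5% gives only 25 trials per coherence per person, making individual estimates rough, but even a precisely measured 50% would leave the interpretation open.

I would write: "Accuracy fell to approximately chance for the slowest responses at both coherences, indicating that these choices carried little information about motion direction. This pattern does not establish attention lapses, because continued accumulation with a decision threshold that falls towards the deadline can also produce it." I am confident the original inference fails, though urgency itself remains unproven.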